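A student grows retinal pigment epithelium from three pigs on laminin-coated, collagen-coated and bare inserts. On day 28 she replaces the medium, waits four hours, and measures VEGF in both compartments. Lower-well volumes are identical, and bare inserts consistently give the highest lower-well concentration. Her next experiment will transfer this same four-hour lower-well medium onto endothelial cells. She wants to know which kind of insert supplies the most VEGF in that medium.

**What would a hasty dismissal of her readings get wrong?**

It would discard the very quantity she needs, which is the VEGF present in the transferred medium.

**When would such readings mislead?**

They mislead when used to rank coatings for cell polarity, because polarized cells on coatings can give flat or reversed four-hour ratios. That question requires quantified basolateral:apical BEST1 localization. She is asking only about supply.

**How should she proceed?**

She should multiply lower-well concentration by volume and compare surfaces within each pig. Bare inserts consistently supply the most, so she can choose them.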